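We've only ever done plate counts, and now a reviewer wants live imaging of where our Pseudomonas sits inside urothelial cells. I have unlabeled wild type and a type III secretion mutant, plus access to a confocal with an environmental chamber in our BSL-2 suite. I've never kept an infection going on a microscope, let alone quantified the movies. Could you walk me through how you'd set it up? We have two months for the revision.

I'd add fluorescence to your existing protection assay, so the movies match your plate counts. Request two Pseudomonas plasmids now: a type III promoter GFP reporter for wild type, and arabinose-inducible GFP for the mutant (if it lacks only effectors, give it the reporter too). Inducing after extracellular killing lights up only surviving bacteria, but in wild type it can reduce secretion and cytoplasmic spread, making it resemble the mutant. This may vary by construct, so compare both labels in your wild-type pilot. Constitutive GFP works if it's quicker to obtain, but dead extracellular bacteria also glow.

Seed eight-well coverslip chambers to 70% confluence. Infect as usual, or at an MOI of 10 for two to three hours, then wash and add amikacin at 200 µg/mL. After an hour, switch to phenol red-free medium with maintenance amikacin (about 50 µg/mL) and propidium iodide to flag dying cells, adding 1% arabinose only for the inducible label. A far-red membrane stain helps establish that bacteria are inside.

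Equilibrate the microscope for two hours at 37°C with humidity and 5% CO2. Using 40x or 60x, focus lock and minimal laser power, take short stacks of six fields per well every 20 minutes for eight hours. Include uninfected and unimaged wells to check phototoxicity.

In Fiji, score 50 to 100 live infected cells per strain, blinded, as confined, dispersed or mixed at preset times, across three independent experiments. Don't compare brightness between labels. The reporter misses vacuolar bacteria with secretion switched off, so add inside/outside antibody staining of parallel fixed wells. Support any vacuole claim with fixed LAMP1 staining, which is also your fallback.

Allow two weeks for strains, two for pilots, three for replicates and one for writing. Rehearse on uninfected cells while the plasmids ship.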